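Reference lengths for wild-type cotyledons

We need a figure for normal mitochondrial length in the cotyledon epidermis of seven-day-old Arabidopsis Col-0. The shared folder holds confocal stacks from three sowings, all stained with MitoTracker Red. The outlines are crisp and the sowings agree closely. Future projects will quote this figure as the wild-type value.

1. Label the existing values "stained mitochondria, possibly overestimated." MitoTracker Red can make mitochondria look larger and longer than protein markers do. Agreement between sowings cannot exclude this, because all were stained.
2. Measure the reference in unstained seedlings stably expressing matrix-targeted GFP. Match cell layer and lighting, since both affect shape.
3. Confirm it with an outer membrane reporter, because reporters can also disturb morphology.
4. Before reusing the dye, compare stained and mock-stained reporter seedlings in the GFP channel. Evidence is limited, and no general correction factor exists.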